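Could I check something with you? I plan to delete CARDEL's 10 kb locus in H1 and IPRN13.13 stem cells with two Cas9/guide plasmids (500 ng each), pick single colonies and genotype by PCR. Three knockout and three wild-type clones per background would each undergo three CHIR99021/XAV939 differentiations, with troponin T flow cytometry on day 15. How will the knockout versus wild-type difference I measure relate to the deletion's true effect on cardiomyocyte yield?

The main concern is that each clone carries its own history. Cas9 cutting and growth from single colonies can select for chromosomal changes, such as 20q11.21 gain, or yield a partly differentiated line, and either could alter cardiomyocyte yield independently of CARDEL. One such clone is quite possible among twelve, and a clone falling from 70% to 10% troponin T positive would shift its group's mean by 20 points. However, it would stand apart from its siblings. To mimic a consistent deletion effect, abnormalities would have to affect most knockout clones in both backgrounds while sparing the wild types, which have also been cloned. That is unlikely if the clones arose independently and the wild types came through the same transfection.

Damage at the cut sites is more closely tied to genotype, since paired guides can produce inversions or larger deletions. These would have to escape genotyping and recur across clones to drive the result. Sequencing the deletion junction and confirming loss of an internal amplicon makes that unlikely too.

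CHIR99021 differentiation is also sensitive to cell density and dose, and yields can vary by tens of percentage points between runs. With both genotypes seeded alike and differentiated side by side, this mostly adds scatter. It could obscure an effect of a few points but is unlikely to create a large, repeated one.

The measured difference should therefore be a fair estimate of the deletion's true effect under this protocol, with no expected systematic exaggeration or reversal. The comparison belongs within each background, with the clone as the unit, and routine karyotype and pluripotency checks are sufficient support. A substantial difference shared across clones and both backgrounds can be attributed to deleting the locus. Flow cytometry gives the cardiomyocyte fraction, so total cell counts are needed if yield is to mean cells per well.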